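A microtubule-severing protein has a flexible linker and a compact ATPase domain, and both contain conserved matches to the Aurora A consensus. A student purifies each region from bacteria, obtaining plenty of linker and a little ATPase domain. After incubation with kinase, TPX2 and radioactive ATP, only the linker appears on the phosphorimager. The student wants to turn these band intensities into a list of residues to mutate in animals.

Consider what produces a band. For one site, the background-subtracted signal is approximately S = c × n × a × p. Here c is the detector response, n is moles of substrate, a is the fraction with that site accessible, and p is the fraction of accessible sites phosphorylated during incubation.

Dividing by n corrects for loading but cannot separate a from p. Misfolding can push a toward zero, so even an excellent site can give a blank lane. How frequently it does so is unknown.

It follows that we must try to change a while preserving the local sequence. Around each ATPase cluster, express about 200 residues and a nested piece of about 120, cutting in loops and keeping the sites' flanks. Compare S/n with kinase-dead, tag-only and no-substrate controls. Any reproducible, kinase-dependent signal advances the region. Only negatives from short, soluble pieces justify provisionally dropping it.

Biological importance appears nowhere in the equation, so a bright linker cannot demote conserved ATPase sites. Finally, truncation can raise a above its native value, so confirm each site, seek it in native protein, and test mutants for rescue.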